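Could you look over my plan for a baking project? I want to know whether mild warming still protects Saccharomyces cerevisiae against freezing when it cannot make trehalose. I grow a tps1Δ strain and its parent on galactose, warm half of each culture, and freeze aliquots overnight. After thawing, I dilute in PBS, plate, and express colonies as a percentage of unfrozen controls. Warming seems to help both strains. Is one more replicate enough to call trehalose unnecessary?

Check the PBS before adding replicates. Trehalose-deficient Candida albicans can die in it, apparently from hypoosmotic shock, and your mutant might too. Unfrozen controls cancel that loss only if thawed cells tolerate dilution equally well.

Dilute each strain, from every treatment, into PBS, growth medium and 1 M sorbitol. Wait 20 minutes, or your longest handling time, then plate and divide each count by the medium count. If PBS recovery varies with strain or treatment, repeat the experiment in sorbitol, provided it recovers cells well. The mutant's apparent protection could vanish or reverse.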